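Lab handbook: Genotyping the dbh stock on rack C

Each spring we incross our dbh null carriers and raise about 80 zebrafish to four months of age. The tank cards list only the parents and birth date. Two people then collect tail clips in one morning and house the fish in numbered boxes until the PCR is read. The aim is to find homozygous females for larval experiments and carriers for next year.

1. Use 0.08 mg/ml tricaine for the entire session, including the first fish. The standard 0.16 mg/ml often kills adult homozygotes, and they look like their siblings, so reducing it after a death is too late.
2. Add 10 ml of buffered 4 mg/ml stock to 490 ml of system water. Label the dish so that nobody substitutes the standard bath.
3. Anesthetize individually to limit exposure. Clip when the fish rolls over and ignores a gentle pinch, with its gills moving evenly.
4. Never add stock to hurry induction, since intermediate strengths are unproven. Recover responsive fish unclipped and consult the vet.
5. Return fish straight to fresh water, flushing the gills if breathing flags. Watch until they swim properly, then check that afternoon and next morning for delayed problems.
6. Genotype all casualties, because this dose reflects only one laboratory's experience and needs checking here.
7. Renew the stock from carriers, because mating sometimes kills homozygotes. When crossing mutant females to carrier males, keep spares, handle gently and check them afterward.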